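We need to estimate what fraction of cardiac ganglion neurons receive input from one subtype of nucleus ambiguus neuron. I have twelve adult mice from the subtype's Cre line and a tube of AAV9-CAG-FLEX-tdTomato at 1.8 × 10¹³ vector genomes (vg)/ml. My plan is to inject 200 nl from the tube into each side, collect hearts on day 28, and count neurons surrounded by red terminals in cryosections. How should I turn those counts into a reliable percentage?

A percentage from that plan could rest on only the few mice that reach day 28. AAV in the ventrolateral medulla has been reported to cause sudden toxicity after two to three weeks, even when recovery from surgery was good. You would be giving 3.6 × 10⁹ vg per side, over ten times what can label cardiac ganglia, so fix the dose first.

1. Add 1 µl of stock to 9 µl of cold sterile PBS to obtain 1.8 × 10¹² vg/ml.
2. Place 50 nl at each of three sites about 300 µm apart rostrocaudally, since cardiac neurons are scattered along the nucleus. Pause five minutes before each withdrawal. The right side alone will label cardiac ganglia, but report your result as right-sided input.
3. Record the dose as titer (vg/ml) × volume (nl) × 10⁻⁶. Yours will be 9 × 10⁷ vg per site and 2.7 × 10⁸ in total.
4. Take a pilot group through all 28 days before committing the rest, because no safe threshold is established. Set humane endpoints beforehand and check weight, breathing and activity daily, especially from week two. Reduce the dose if animals decline late.
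5. Perfuse, then immunostain heart sections for tdTomato and the ganglion marker PGP9.5. Quench autofluorescence with 0.1% Sudan Black. Evidence for sensitivity at this dose is limited, so inspect the pilot hearts and improve staining before considering more virus.
6. Confirm reporter in ChAT-positive ambiguus neurons. It should be absent from Cre-negative controls and from the dorsal motor nucleus of the vagus, whose cardiac axons would inflate your count. If the subtype shows no projection, use Chat-Cre mice as positive controls.
7. For each mouse, divide the PGP9.5-positive neurons contacted by labeled terminals by all PGP9.5-positive neurons examined, and multiply by 100. Summarize across mice, and treat the figure as a likely underestimate because some ambiguus neurons will escape labeling.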